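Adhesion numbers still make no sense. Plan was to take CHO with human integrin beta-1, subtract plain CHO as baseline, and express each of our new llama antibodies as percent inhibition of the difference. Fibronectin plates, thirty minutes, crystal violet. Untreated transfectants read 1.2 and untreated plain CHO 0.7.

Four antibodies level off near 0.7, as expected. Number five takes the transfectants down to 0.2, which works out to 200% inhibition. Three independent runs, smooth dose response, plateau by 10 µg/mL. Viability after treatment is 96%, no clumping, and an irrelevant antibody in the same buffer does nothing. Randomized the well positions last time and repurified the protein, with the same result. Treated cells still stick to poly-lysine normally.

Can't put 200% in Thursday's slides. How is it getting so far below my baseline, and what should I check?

Number five probably also blocks hamster beta-1. Plain CHO bind fibronectin through their own alpha-5 beta-1, so your 0.7 baseline is mostly real, inhibitable adhesion. A human-specific antibody stops near 0.7, while a cross-reactive one removes both contributions. Your controls already argue well against toxicity and plate artifacts.

Before Thursday, run one plate with these conditions:

- Titrate number five on plain CHO, with one of the other four for comparison. A fall from 0.7 to about 0.2 with only number five confirms that it blocks endogenous adhesion.
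- Include both lines on BSA-blocked wells without fibronectin to find the true floor.
- Add 5 to 10 mM EDTA on fibronectin to show what complete integrin inhibition looks like.

Flow staining of plain CHO would confirm binding, although proving the target is hamster beta-1 takes immunoprecipitation or knockdown. If plain CHO are unaffected, human beta-1 may have displaced the hamster subunit from its alpha partners in the transfectants, making number five a complete blocker and the others partial.

For the slides, plot absorbance with plain CHO as a reference line, or report inhibition relative to untreated transfectants. That gives 83% for number five and about 42% for the others, before background subtraction. Test number five on mouse cells later, since cross-species blocking could be useful.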